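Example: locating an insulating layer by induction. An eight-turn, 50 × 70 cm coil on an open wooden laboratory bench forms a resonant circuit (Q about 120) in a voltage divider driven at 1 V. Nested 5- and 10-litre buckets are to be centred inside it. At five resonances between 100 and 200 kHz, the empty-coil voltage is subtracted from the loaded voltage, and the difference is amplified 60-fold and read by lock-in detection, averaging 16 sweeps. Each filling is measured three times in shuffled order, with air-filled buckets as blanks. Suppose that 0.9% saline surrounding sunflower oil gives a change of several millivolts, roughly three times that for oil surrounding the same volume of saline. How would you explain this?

The obvious reading is that the coil senses where the conductor lies. Its alternating field drives eddy currents in the saline, which dissipate energy, add a little effective resistance to the coil and change the resonant voltage. Oil conducts almost nothing and contributes almost no loss. In a roughly uniform field, the induced electric field grows in proportion to radius, so saline near the outside dissipates more than the same volume near the centre.

For a cylinder of fixed height, the loss scales as the fourth power of radius. With equal volumes filled to similar heights, the outer radius is about √2 times the inner. If the saline core loses one unit, a completely filled outer bucket would lose four, and the shell alone loses three. Bucket taper and field nonuniformity make this approximate, but it matches the observation.

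Could a large, unshielded coil be picking up enough interference to undo that explanation? It will certainly receive some, and several millivolts after 60-fold amplification represents only about 0.1 mV or less at the input. To create this result, however, the pickup would have to survive detection and vary consistently with the filling. The lock-in rejects signals outside a narrow band around the drive frequency, and averaging 16 sweeps reduces unrelated noise roughly fourfold. Any steady offset is removed by the empty-coil subtraction, while shuffling prevents intermittent interference from consistently favouring one arrangement. A nearby transmitter might disturb one resonance, but that would appear as scatter in the repeats and blanks at that frequency, and would not produce an orderly threefold difference.

The eddy-current explanation therefore holds. Saline on the outside forms larger current loops and dissipates about three times as much power, so the measurement distinguishes an insulating core from an insulating outer layer.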